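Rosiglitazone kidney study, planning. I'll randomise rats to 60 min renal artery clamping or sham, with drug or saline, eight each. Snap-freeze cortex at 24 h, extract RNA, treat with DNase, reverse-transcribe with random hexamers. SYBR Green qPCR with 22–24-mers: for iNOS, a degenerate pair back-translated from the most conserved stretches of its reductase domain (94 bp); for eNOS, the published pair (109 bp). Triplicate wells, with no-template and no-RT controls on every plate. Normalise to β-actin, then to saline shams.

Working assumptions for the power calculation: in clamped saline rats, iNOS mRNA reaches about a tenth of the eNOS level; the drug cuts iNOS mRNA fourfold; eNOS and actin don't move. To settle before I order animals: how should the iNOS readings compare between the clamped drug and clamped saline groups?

The iNOS message should survive freezing, extraction and DNase treatment about equally in both clamped groups, and normalisation to a stable actin will absorb general losses. Random hexamers then copy it along with every other cortical RNA. Because SYBR Green reports any double-stranded product, the identity of the final signal rests entirely on the primers.

The most conserved stretches of the reductase domain are its flavin- and NADPH-binding motifs, which iNOS shares with eNOS and nNOS, and partly with cytochrome P450 reductase. Back-translating them into degenerate primers discards the codon differences that might have distinguished these genes. The pool will therefore probably amplify eNOS well, giving a product of nearly the same size. No-template and no-RT controls will stay clean because the unwanted template is real cDNA, and a melt curve may not resolve the products.

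If eNOS is set at 100 units, iNOS is 10 with saline and 2.5 with drug. With equal amplification, the assay sees 110 against 102.5, a fall of about 7%, or 0.1 cycle instead of the expected two cycles. Even if eNOS were counted at only 5% of its abundance, the readings would be 15 against 7.5, shrinking the effect to twofold. Any steady contribution from nNOS or P450 reductase would flatten it further. Dividing by actin and then by saline shams rescales both groups without removing this background.

The two clamped groups should therefore read nearly the same, with the drug group at roughly 0.93 of saline despite a true fourfold suppression, and eight rats per group will not resolve that. Before animals are ordered, the pair should be replaced with non-degenerate, exon-spanning primers specific to rat Nos2, checked against eNOS and nNOS templates and by sequencing the kidney product. Only then does the fourfold effect belong in the power calculation.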